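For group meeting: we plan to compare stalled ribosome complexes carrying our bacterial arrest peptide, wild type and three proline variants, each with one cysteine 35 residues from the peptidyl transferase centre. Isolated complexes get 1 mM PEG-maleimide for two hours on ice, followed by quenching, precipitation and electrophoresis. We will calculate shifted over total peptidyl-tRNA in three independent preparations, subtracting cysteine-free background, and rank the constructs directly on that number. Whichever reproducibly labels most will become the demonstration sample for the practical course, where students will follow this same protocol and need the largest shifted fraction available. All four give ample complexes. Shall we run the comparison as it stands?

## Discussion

The number being measured has to predict which construct gives students the largest shifted fraction under this same protocol. A cysteine 35 residues from the peptidyl transferase centre lies near the mouth of the exit tunnel, so modest changes in chain extension could alter labelling considerably. An arrest peptide also interacts with the tunnel wall, and a proline could change those contacts, the chain's mobility or the stalling position. That would complicate a claim about compaction, but any of these routes to greater labelling serves the demonstration equally well.

The complexes could also change during the two hours. A weakly arrested variant might release some peptide, which would then label freely. However, hydrolysed chains leave the peptidyl-tRNA bands and drop out of both numerator and denominator. Isolation and incubation on ice make further elongation unlikely, and ample material makes moderate losses tolerable. If a complex instead loosens and exposes intact peptidyl-tRNA, the resulting shift should recur in the students' hands.

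Next comes the reagent. Ribosomal proteins carry cysteines that consume maleimide, but at ordinary complex concentrations, 1 mM is a large excess. Any reducing agent carried over in the buffer should affect all four constructs similarly. Quenching before precipitation prevents labelling of chains exposed by denaturation, and the cysteine-free subtraction covers shifts unrelated to the engineered residue. PEGylated material might precipitate or be detected with a different efficiency, but that too is part of the result the class will see.

Finally, three independent preparations should reveal whether a lead is consistent. If two constructs are too close to separate, either will suit the course.

None of these risks is likely to produce the wrong choice, because the comparison directly rehearses the intended use. Run it as it stands.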